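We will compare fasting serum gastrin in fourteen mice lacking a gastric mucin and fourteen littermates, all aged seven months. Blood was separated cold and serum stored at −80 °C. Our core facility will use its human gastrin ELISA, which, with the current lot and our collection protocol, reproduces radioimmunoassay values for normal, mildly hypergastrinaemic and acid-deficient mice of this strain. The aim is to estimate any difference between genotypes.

A null result from a human gastrin kit is doubtful when nobody has shown that the kit detects raised gastrin in mice. Citations, spikes and linear dilutions do not settle that question. It takes sera from known high-gastrin mice, with a move to a mouse-validated radioimmunoassay if they fail to stand apart. Here the facility's assay already tracks both modest and large mouse elevations under our conditions, so we will use it without further validation.

Samples will be run in duplicate, with genotypes interspersed. The plate will be accepted if the standards and the routine high and normal controls meet the facility's usual limits.

We will average the duplicates for each mouse and take natural logarithms. The effect estimate will be exp(mean ln mutant − mean ln littermate), accompanied by a back-transformed 95% Welch confidence interval. If the interval includes one, we will report that no difference was detected at seven months and use its limits to state how large a change remains compatible with the data.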